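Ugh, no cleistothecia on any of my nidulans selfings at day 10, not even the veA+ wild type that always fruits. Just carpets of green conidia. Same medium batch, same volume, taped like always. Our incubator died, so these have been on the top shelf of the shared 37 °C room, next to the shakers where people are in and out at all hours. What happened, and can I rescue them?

My bet is light. Your old incubator was dark, whereas a top shelf in a busy room is probably lit around the clock. In veA+ strains, light promotes conidiation and suppresses sexual development, giving just those green carpets.

Set up fresh selfings today from those conidia, tape as usual, and keep them in foil or a lightproof box from the start. Choose a lower shelf away from the shakers. You should see cleistothecia in about a week and have ripe ones at 10 to 14 days. Leave one extra wild-type plate uncovered beside a foil-wrapped one on the old shelf. If only the wrapped one fruits, you have your answer.

Wrap the old plates too, provided the agar is still moist, and give them another 7 to 10 days. They may fruit patchily, but an established lawn has used up much of the medium, so use them for recovering ascospores and score phenotypes on the new set. Scrape aside some conidia under the dissecting scope first, as yellowish Hülle cell nests may already be hiding underneath.

If the wrapped control also fails, suspect heat or drying. Leave a thermometer in water on that shelf overnight and look for shrunken agar. A box with a damp towel, or borrowed space in a dark incubator, should get you fruiting again.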